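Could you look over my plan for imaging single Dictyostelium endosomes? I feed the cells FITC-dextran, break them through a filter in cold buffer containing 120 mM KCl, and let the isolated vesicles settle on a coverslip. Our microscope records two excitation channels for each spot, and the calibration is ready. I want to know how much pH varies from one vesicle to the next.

Change the buffer first. Above roughly 25 mM monovalent ions, these vesicles can clump and lose acidity, so each spot could be several partly neutralized endosomes. Lyse and spin in 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, adjusted to pH 7.3 with Tris. Work cold and image promptly, because ATP may not restore lost acidity. Results differ between laboratories, so check clumping under your microscope and confirm that 2 µM nigericin raises the spots' pH.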